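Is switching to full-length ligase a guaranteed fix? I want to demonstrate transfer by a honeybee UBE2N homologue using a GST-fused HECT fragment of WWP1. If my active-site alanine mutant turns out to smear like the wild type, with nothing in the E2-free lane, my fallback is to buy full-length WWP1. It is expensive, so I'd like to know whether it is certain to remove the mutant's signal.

No. It is a sensible thing to try, but it is not a proven cure.

Without some follow-up, that blot would leave you crediting your E2 for product that forms without its cysteine. Truncated human HUWE1 can make chains with a catalytically dead Leishmania variant, although the evidence is slight and WWP1 may differ. Truncation or contact with the variant might let the ligase take ubiquitin straight from E1. Alternatively, a stock might contain a trace of active E2, which a longer ligase would not remove from your other reagents.

Since cost matters, start with fresh preparations, purifying the mutant separately and checking its fold. Confirm that the wild type forms a reducible ubiquitin adduct with no ligase or partner present. Cross-check with a compatible RING ligase, both with and without the variant partner, and watch for monoubiquitination and unanchored chains. If the ambiguity remains, try full-length WWP1 or follow discharge of purified, charged E2 in the absence of E1.

Withhold the claim until you have charging and a product that requires the cysteine.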